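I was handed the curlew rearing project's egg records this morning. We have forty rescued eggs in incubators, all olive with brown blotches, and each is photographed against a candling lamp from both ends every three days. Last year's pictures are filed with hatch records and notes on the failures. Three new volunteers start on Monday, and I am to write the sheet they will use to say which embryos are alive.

My first thought is to ask for veins, as with hens. But these shells could hide both veins and blood rings, and a beginner who saw nothing would write "dead". I need something coarser. The air-cell border is my best candidate, because it stays crisp in life and loses definition as the contents decay.

First, I'll assemble reference pairs of known status at each age, keeping other eggs aside for testing.

Second, I'll write the instruction that matters most: "Look at the bright pocket at the blunt end. If its edge is sharp and smooth, put ALIVE. If it is fuzzy or just a vague hollow, put NOT ALIVE. If the picture is poor, put UNREADABLE. Never count missing veins as death."

Third, doubtful eggs get judged from the pointed end. A well-defined shadow edge favours life, as does even darkness. I'll tell them to ignore size, because rotten yolk makes a big shadow too.

Fourth, I'll use last year's hatched eggs to find when the border becomes reliably sharp. Fuzziness before then tells me nothing. Infertile eggs look fuzzy as well, so I'll search earlier pictures for the growing, clearly edged shadow that indicates fertility.

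Fifth, the volunteers will score the reserved pictures blind. For each person I want the fraction of living embryos called alive and of dead embryos called dead, plus kappa between people. Overall accuracy would flatter anyone who always answered alive. I'll compare candidate cues by logistic regression on true status, accounting for scorer and repeated pictures of each egg.

I expect mistakes and disagreement. The evidence comes from ibis at one facility, and the border wasn't tested alone. So nothing gets discarded until an experienced candler has checked for stalled growth, a shifting shadow, and fluid entering the air space on gentle tilting.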